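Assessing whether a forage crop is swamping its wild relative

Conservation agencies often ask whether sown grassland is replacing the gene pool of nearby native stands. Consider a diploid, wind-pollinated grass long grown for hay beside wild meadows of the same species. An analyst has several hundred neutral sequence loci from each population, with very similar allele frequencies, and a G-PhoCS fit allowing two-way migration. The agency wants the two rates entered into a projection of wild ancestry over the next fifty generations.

Such a projection depends heavily on which population receives the migrants, and that may be the least reliable part of the fit. When effective migrants number more than about one per generation, repeated G-PhoCS analyses of identical data can differ in both rate and direction. Near-panmixia is the likely cause, because several migration histories then explain the sequences about equally well. One chain might imply swamping and the next imply little threat, although each looks well converged.

Establish what the inputs can support before projecting anything.

1. **Repeat the fit.** Use a minimum of three chains started from different seeds.
2. **Convert within each chain.** The number of migrants from donor to recipient is Nm = Mθ/4, with M the mutation-scaled rate for that direction and θ the recipient's mutation-scaled size.
3. **Examine the pair together.** An estimate above about 1 makes its partner suspect too, so a small crop-to-wild value offers no reassurance beside a large wild-to-crop value. Discordant chains must stay separate, and there is no accepted correction.
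4. **Test known histories.** Generate sequences matching the population sizes, divergence time and sampling, under both one-way and balanced migration at Nm = 0.01, 0.1, 1, 2 and 10. Fit each several times with unchanged settings, looking for reversed directions and spurious imbalance. This matters because the threshold has been examined under only a narrow range of conditions.
5. **Publish all runs.** The largest Nm may serve as a summary if it is identified as a maximum, which tends to overstate migration.
6. **Consult other evidence.** Near-zero FST, ancestry tracts or f4 tests with suitable reference populations can corroborate mixing.

Directional rates belong in the projection only if replication and simulation both uphold them. Failing that, tell the agency that exchange is sufficient to limit neutral differentiation, but that its size and direction remain uncertain. Present crop-to-wild, wild-to-crop and balanced projections as assumed scenarios that this fit cannot choose between.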